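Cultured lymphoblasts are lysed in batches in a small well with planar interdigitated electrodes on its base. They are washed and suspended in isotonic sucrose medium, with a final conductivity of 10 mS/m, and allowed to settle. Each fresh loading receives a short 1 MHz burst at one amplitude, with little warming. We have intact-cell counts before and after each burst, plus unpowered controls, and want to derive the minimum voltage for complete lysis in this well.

Each count arises from two processes: the field moves a cell, and the cell ruptures if the field at its destination is strong enough. Write the local field as E = aV, where V is the applied voltage and a depends on position. A cell with critical field Ec therefore lyses when V ≥ Ec/a.

In saline near 1 MHz, negative dielectrophoresis sends resting cells to electrode centres, where a is small. Static counts then exaggerate the voltage needed under flow.

Here the medium conducts only 10 mS/m, far less than cytoplasm. At 1 MHz, intact cells are more polarisable than this liquid, so dielectrophoresis is positive and draws them to the edges, where a is largest. Resting cells already experience the strongest field, and the ordinary static analysis applies.

For each amplitude, compute survival as S(V) = intact count afterwards/intact count before. Check that unpowered controls remain near one, then choose the smallest V giving zero survivors in repeated loadings. State that voltage together with the cell numbers, burst duration, conductivity, frequency and electrode geometry.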